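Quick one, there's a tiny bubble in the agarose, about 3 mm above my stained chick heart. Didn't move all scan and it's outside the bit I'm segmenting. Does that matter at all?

No, that's fine, so go ahead and segment. Bubbles cause trouble when they move or grow during the scan, or sit against the tissue and spoil its boundary. Yours stayed put, and any streaks from it will lie mostly in its own slices, well above the heart.

Just crop it out before any automatic thresholding or intensity normalisation, so that the air doesn't skew the histogram. There's no need to remount or rescan.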